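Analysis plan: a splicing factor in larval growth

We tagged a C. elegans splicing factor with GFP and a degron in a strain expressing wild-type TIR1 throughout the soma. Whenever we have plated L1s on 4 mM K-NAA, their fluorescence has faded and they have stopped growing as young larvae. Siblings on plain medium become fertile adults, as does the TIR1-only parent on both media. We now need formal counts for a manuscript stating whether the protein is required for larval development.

**Rationale.** The choice of auxin threatens a conclusion when treated animals look normal or only mildly affected. IAA and K-NAA can give different phenotypes despite similar GFP loss, so such results need testing on each at 4 mM. Our animals, however, arrest repeatedly while their controls stay healthy. Arrest on either auxin indicates a requirement, and normal growth on IAA would not cancel it. We will proceed with K-NAA alone.

**Steps.**

1. We will plate synchronized L1s of the tagged strain on 4 mM K-NAA and on plain medium. K-NAA dissolves in water, so no ethanol control is needed.
2. We will run the TIR1-only parent on both media from the same batches to check for toxicity.
3. We will image several tissues after at least two hours of exposure, comparing GFP with untreated siblings at identical settings.
4. We will score at least 100 animals per condition daily, recording their stages and counting deaths separately.
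5. We will continue to day four to distinguish arrest from delay, and inspect the gonads of any adults.
6. We will calculate percent arrest as 100 times the number of arrested larvae divided by the number of animals scored.
7. We will repeat the experiment with independently synchronized animals and report each repeat.

**Decision rule.** If arrest recurs only in the treated, tagged animals, we will conclude that the splicing factor is required for larval development. If any control grows poorly, we will find the cause and repeat that run before interpreting it.

**Reporting.** We will state the auxin, dose, TIR1 transgene and stage at first exposure. The arrest stage will be described as the one observed under these conditions, since it need not be the earliest stage at which the protein acts.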